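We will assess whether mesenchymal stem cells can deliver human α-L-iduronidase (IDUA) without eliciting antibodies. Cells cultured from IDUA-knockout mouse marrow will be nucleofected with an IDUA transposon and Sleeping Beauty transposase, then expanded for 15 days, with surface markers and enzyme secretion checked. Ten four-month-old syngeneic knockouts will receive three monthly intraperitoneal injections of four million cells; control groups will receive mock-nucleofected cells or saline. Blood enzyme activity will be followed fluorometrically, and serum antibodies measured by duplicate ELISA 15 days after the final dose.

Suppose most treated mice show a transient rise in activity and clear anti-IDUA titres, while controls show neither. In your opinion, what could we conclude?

The controls make this result readable. Mock-nucleofected cells share the donor background, culture conditions and injection route, so their failure to raise activity or titres ties both effects to the IDUA transgene. The rise in blood activity shows that enzyme was delivered, and the knockout recipients have no tolerance to the human protein. Clear titres in most of ten mice are ample when the question is whether antibodies are avoided.

One might wonder whether cells from enzyme-deficient donors are unusually poor at immunosuppression, so that the approach was not fairly tested. For that to matter, the deficiency would have to cause a defect that persists after correction, and healthy cells would have to be capable of preventing the response altogether. These cultures make IDUA for 15 days before injection, and secreted enzyme can also correct untransfected neighbours through mannose-6-phosphate receptors, so a lasting storage defect is unlikely. Corrected cells from a deficient donor are also exactly what an autologous therapy would use. The donor source therefore does not weaken the test.

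The antibodies may contribute to the fall in activity, although cell loss or transgene silencing would give the same pattern, and the main finding does not depend on which is responsible.

We could conclude that these modified mesenchymal stem cells deliver active IDUA transiently but, at this dose and by this route, do not prevent an antibody response against it.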